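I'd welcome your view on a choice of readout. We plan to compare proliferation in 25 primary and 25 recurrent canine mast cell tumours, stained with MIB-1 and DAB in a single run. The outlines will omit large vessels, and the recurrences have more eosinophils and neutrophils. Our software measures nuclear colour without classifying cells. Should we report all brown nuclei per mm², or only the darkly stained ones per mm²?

Most people would worry that darkness drifts between staining batches, but you have only one run.

What concerns me is relying on one label when the groups contain different bystanders. Labels often reach populations that nobody considered, whose contribution is then ascribed to the target. A mouse line sold on its selectivity for brown fat, for instance, also acts in a few brain cells. Your unintended recipients are granulocytes, and they could make recurrences seem more proliferative merely by being more numerous there.

Choose the dark nuclei. Granulocytes in these tumours often stain weakly and nonspecifically, and an area denominator does nothing to remove them. Try a limit of 70 on a scale where 0 is darkest and 255 lightest, adjusting it on inflamed slides to reject granulocytes and keep clearly labelled tumour nuclei. The resulting density appears less biased, though it isn't proven tumour-specific. Save the paler counts too, and rerun the comparison without the markedly inflamed tumours.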